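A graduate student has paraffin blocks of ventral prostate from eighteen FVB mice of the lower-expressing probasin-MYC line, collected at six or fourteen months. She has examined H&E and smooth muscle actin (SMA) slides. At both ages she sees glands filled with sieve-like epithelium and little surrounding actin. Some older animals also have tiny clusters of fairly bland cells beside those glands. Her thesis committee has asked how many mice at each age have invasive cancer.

Question 1. Her essential step is to stain adjacent sections for keratin 5 or p63. Why does this matter so much, and how should she do it?

Answer. These markers reveal basal cells, which outlast the muscle sheath. Sieve-like, or cribriform, glands can be almost devoid of SMA while still in situ, so actin alone exaggerates invasion. She should confirm that benign glands stain, find suspect borders on the SMA slide, and search them for flattened basal cells. Because survivors may be sparse, any absence needs confirmation at another level. Luminal keratins cannot help, as they label precursors and cancer alike.

Question 2. How should she classify what she finds, including the bland clusters?

Answer. Polarized atypical columnar cells with open lumens and a mostly intact basal layer are prostatic intraepithelial neoplasia (PIN). Multilayered, unpolarized cells bridging the lumen are cribriform PIN if some basal cells persist and the stroma is not entered. Small buds or nests reaching the stroma through SMA gaps are apparent microinvasion, and she should note whether they retain basal cells. Glands infiltrating stroma or fat with no basal cells at all are unequivocal carcinoma.

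The clusters may well be microinvasion, which emerges from cribriform lesions and is less atypical than PIN. Nearby lymphocytes would support this without proving it. She should not demand large nucleoli, stronger MYC staining or loss of Nkx3.1.

Question 3. What should she check and report?

Answer. The criteria are descriptive, with no validated size cutoffs or known error rates. She should therefore read a pilot set with and without basal stains to estimate overcalling, then settle her counting rules before scoring the cohort. For each age, she should report apparent microinvasion and unequivocal carcinoma separately. This line develops PIN by four weeks, occasional cribriform lesions from eight weeks and microinvasion near twelve months, so frequent carcinoma at six months should send her back to her basal stains.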